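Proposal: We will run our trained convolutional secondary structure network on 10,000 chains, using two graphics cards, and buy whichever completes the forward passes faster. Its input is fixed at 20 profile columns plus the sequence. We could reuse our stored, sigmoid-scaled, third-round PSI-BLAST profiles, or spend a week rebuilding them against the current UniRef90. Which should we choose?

Review: These inputs come from a repeatedly broadened search, which can end up representing the extended family better than the query. Third-round profiles can thus cost a point or two of accuracy against stacked first and second rounds, probably because remote relatives differ locally. The sigmoid may cost a little too. Findings vary between labs, so a project about accuracy should test both choices.

Your purchase, however, depends on seconds per forward pass. The network performs the same operations on any array of a given shape, however informative its numbers are. Your profiles may well be diluted, but that cannot change which card wins. Reuse the stored files and time both cards on them.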